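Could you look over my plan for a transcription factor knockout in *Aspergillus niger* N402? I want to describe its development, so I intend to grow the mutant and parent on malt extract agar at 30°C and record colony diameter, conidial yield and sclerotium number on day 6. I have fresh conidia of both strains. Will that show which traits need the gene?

Sclerotium counts reflect the medium as well as the genotype. Six days on plain malt extract agar can leave both strains at zero, hiding a defect. With 1% (v/v) Triton X-100 in that agar, N402 forms sclerotia on all sides of its colonies.

Pour these as extra plates, spread 25–100 conidia on each, and run the parent on the same batch at 30°C. Count on days 6 and 14. Trust a mutant's zero only if it grew adequately and the parent responded. Report Triton-induced sclerotium formation, and measure growth and conidiation on your detergent-free plates.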